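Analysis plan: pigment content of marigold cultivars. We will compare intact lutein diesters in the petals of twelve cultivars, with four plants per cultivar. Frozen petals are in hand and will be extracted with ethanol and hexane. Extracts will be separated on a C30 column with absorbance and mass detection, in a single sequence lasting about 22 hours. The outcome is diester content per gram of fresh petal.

Hold the autosampler at 20 °C, and limit oxidation with 0.1–0.2% butylated hydroxytoluene in the extraction solvent. A refrigerated tray may seem safer, but very apolar esters can slowly leave solution there, even when the solvent contains methyl tert-butyl ether (MTBE). Zeaxanthin dipalmitate can lose half its signal in roughly six hours at 10 °C, probably through crystallization. A similar loss here would make cultivars injected late look poor in pigment.

Extracts will be stored dry at −20 °C. Immediately before analysis, each will be dissolved in one volume of MTBE, diluted with two volumes of ethanol, and filtered.

Lutein diesters may behave differently, so we will first inject the richest extract hourly for 22 hours, beginning when it is loaded. We will regress area on time and calculate drift in percent per hour as 100 × slope / intercept. If diesters fall while free lutein holds steady, we will dilute or add MTBE as far as peak shape permits, then retest. Repeatability will be assessed, and cultivars compared, only after drift is gone.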